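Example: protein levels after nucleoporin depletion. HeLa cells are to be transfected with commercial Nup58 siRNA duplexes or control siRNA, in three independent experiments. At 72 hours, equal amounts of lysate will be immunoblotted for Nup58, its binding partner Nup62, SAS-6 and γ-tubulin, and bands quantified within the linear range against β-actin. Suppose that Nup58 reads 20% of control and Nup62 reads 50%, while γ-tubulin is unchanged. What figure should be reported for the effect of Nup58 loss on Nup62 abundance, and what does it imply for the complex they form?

Besides silencing Nup58, the duplexes could repress Nup62 through a chance seed match. That would have to halve this particular protein, which is possible but much less likely than destabilization of a known partner. Nup58, Nup54 and Nup62 assemble through coiled coils, and unassembled subunits are commonly degraded. A partial fall also fits Nup62 having a separate pool with Nup88 and Nup214. Agreement between individual duplexes, or rescue, would confirm the attribution.

Transfection lipid can stress cells, but the control receives it too. General protein loss or a shift in β-actin would also move normalized γ-tubulin, which is unchanged. Lysis buffer could leave some pore-bound protein behind, but depletion would more likely make Nup62 easier to extract, so this is a poor explanation for a twofold fall.

The figure to report is a reduction of about 50% in Nup62 at 72 hours, accompanying an 80% depletion of Nup58, without rescaling to complete knockdown. This suggests that normal Nup62 abundance depends partly on Nup58, most likely through stabilization within their complex, and that less intact complex remains. Degradation itself has not been measured, and any resulting phenotype could reflect the loss of either protein.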